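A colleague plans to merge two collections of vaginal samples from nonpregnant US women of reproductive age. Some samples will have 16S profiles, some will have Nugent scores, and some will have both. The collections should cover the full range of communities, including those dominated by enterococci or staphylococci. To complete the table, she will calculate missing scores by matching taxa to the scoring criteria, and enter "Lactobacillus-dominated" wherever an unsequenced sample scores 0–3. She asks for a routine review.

A table completed this way would contain scores that are too high and community labels that are wrong. The criteria award four points for absent lactobacilli and nothing for Gram-positive cocci, so her calculation makes Enterococcus and Staphylococcus communities intermediate. In practice they often score 0–3, perhaps because a small share of lactobacilli still supplies enough cells to count under the microscope. Her reverse rule would label those same low scorers Lactobacillus-dominated.

The most important change is to drop both automatic entries. I would then proceed as follows.

1. Flag profiles with little Lactobacillus, Gardnerella or BVAB1. These belong to community state type IV-C, whose scores are mixed. Elsewhere the familiar relationship largely holds, with Lactobacillus communities scoring low and those rich in Gardnerella or BVAB1 scoring higher.

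2. Divide the flagged samples into subtypes, for example with VALENCIA. C0 has no dominant taxon, C1 has Streptococcus, C2 Enterococcus, C3 Bifidobacterium and C4 Staphylococcus. Keep all five apart.

3. Using samples with both measurements, select one per woman and have the slides scored without access to the sequencing. Count the scores of 0–3, 4–6 and 7–10 in each subtype, paying particular attention to C2 and C4. If the collections differ in readers or sequencing methods, check each separately.

4. Where a prediction is needed, divide each count by its subtype's total and use the fractions as candidate probabilities, leaving 0–3 available for C2 and C4. Their accuracy will only become clear on comparison with a new batch of blindly scored slides.

5. Where a subtype has too few pairs, read the sample's smear if one exists, and otherwise leave the score missing.

The merge can go ahead with these changes. Unsequenced samples scoring 0–3 should be entered as "low Nugent score", with the community column left empty.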